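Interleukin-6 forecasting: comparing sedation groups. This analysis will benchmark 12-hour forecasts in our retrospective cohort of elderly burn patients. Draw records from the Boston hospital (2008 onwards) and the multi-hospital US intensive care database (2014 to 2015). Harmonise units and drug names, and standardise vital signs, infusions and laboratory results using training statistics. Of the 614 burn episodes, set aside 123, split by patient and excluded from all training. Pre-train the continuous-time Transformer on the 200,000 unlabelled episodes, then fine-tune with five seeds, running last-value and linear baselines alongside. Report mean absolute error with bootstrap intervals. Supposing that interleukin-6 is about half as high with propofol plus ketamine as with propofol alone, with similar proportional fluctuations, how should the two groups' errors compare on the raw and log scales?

Absolute error carries the units of the measurement, so halving concentrations while keeping the same proportional fluctuations should roughly halve it. Taking logarithms turns that factor of two into a constant offset, which cancels between forecast and observation. A pooled model could fit one group less well, but it sees each patient's earlier values and infusions, so it should track both levels. Splitting 123 test episodes between groups will widen the intervals without changing the expected pattern. Propofol plus ketamine should therefore show about half the raw mean absolute error of propofol alone and about the same log-scale error, meaning that the groups are equally predictable in proportional terms.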